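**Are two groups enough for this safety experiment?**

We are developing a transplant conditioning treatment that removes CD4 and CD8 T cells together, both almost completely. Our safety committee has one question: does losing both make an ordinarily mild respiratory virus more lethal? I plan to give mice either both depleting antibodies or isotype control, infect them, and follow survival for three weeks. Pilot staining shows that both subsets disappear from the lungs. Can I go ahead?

**Best answer:** Yes. Single depletions are needed when you want to know whether either subset matters, because animals missing both can outlive those missing one. Evidence for that reversal is mixed across models, so check with single depletions if you ever make claims about individual subsets.

Your treatment removes both, however, and the committee wants exactly that net effect. Size your two groups for the smallest survival loss that matters, maintain depletion throughout, and compare them by log-rank test. Report the survival difference with its confidence interval.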